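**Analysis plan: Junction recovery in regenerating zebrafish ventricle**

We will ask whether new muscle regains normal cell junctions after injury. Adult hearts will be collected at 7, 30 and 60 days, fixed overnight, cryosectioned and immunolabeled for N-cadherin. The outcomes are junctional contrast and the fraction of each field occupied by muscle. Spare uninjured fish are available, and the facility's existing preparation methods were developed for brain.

A hasty analysis could mistake fixation damage for poor recovery. In mouse heart, the acetic acid in brain glyoxal recipes suppresses N-cadherin contrast, and strong formulations shrink muscle. We will therefore start with 3% glyoxal alone, mixing 0.75 mL of 40% stock with 9.25 mL PBS. Because that evidence is limited and may not transfer to fish, spare hearts will test 0.8% acid and 20% ethanol separately, alongside 15-minute and overnight paraformaldehyde. An additive will be adopted only if it raises peak-to-valley intensity across junctions without widening gaps between fibers.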